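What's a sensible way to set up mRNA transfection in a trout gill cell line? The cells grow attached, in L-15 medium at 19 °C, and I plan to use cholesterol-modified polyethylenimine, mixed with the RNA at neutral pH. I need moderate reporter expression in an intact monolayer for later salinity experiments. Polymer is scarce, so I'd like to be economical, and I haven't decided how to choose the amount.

Best answer: Economy will draw you towards the smallest amount of carrier that takes up all the cargo. But complete uptake into particles says little about whether those particles remain separate. If they join up, they probably fall through still medium and accumulate on the bottom, so a thriftier recipe can expose attached cells more heavily.

Your gill cells are on that bottom surface. The cheapest mixture might give an impressive signal and a damaged monolayer, and you could wrongly decide that the line cannot tolerate this polymer.

On human cancer cells, alkylated polyethylenimine at low ratios can aggregate despite almost total encapsulation and a zeta potential above +40 mV, and is then harsher and more strongly transfecting than at much higher ratios. The evidence is narrow, so for your polymer and cells this is a suspicion to test.

Locate the binding plateau by dye exclusion, and make small batches at one, two, four and eight times that ratio, with RNA fixed. Size them after the full mixing time, and in L-15 at 19 °C, before predicting survival. Repeat any micron-sized batch at roughly pH 5.4, with composition unchanged and buffer-only and polymer-only controls. If size falls and viability improves, aggregation is implicated, though pH may change more than size. Adopt the lowest ratio that stays dispersed, preserves the monolayer and gives enough signal.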